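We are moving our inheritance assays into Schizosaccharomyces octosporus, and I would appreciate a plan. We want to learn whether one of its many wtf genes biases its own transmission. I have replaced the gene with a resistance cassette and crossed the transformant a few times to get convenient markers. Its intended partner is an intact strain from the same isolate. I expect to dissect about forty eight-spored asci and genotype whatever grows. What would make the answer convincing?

Most people would confirm the cassette, dissect and treat even segregation as evidence of an inactive gene. However, your marker crosses gave paralogs a chance to acquire driver sequence by gene conversion. A resulting antidote would rescue deletion spores, and dissecting more asci would not remove that bias. The laboratory evidence is slim and comes from S. pombe, so treat this as a possibility to check in your species.

Before dissecting, rank the family by protein similarity to your gene's predicted poison. Favor close relatives that appear to encode only an antidote, including imperfect matches. Sequence them fully, along with the target locus, in both actual parents. Use Sanger reads of products amplified from unique flanks, or long-read genomes if the list is large. Compare each allele with its reference, its counterpart and the driver, checking for copied tracts, repeat changes and altered C termini.

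Remove any suspect from both parents, and compare crosses with and without it. If segregation stays even, test a single integrated copy in a divergent isolate against empty vector before calling the gene inactive.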